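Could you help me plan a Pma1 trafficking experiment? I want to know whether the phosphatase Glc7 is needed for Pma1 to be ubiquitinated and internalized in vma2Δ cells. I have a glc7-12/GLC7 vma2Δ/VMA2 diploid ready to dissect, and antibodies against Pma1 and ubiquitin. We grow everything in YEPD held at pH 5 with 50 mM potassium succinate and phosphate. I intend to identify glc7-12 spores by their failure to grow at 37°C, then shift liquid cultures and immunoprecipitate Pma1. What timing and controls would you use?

Change the way you identify the spores first, because every blot depends on it. On your pH 5 medium, glc7-12 is suppressed and the single mutant grows at 37°C. It is the glc7-12 vma2Δ double mutant that grows very poorly. Your screen would therefore label glc7-12 single mutants as wild type and could put one in your control lane.

1. Find the restrictive condition. Spot known glc7-12 and wild-type strains on YEPD with and without buffer, at 25°C and 37°C. Expect the mutant to fail only on the warm unbuffered plate. If it grows there too, check its identity and the incubator.
2. Germinate spores at 25°C on pH 5 plates. Score vma2Δ by its marker and poor growth at pH 7.5. Score glc7-12 on unbuffered YEPD at 37°C, and confirm by sequencing, particularly in the slower vma2Δ spores.
3. Spot independent isolates of all four genotypes together at pH 5. The double mutant should resemble vma2Δ at 25°C. At 37°C, its fitness relative to wild type should fall well below the product of the single mutants' values.
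4. Grow the four strains at 25°C in pH 5 medium, then move half of each culture to 37°C for two hours. The shifted vma2Δ culture is your key control, since it shows what heat alone does.
5. Immunoprecipitate Pma1, blot for ubiquitin and examine Pma1 localization. A requirement for Glc7 should appear in the shifted double mutant as loss of ubiquitination, with surface Pma1 rising from about half the wild-type level to about normal.
6. Follow FM 4-64 uptake after the same shift to exclude a general block in endocytosis.

You can keep the buffer for the shift, because growth does not prove that all Glc7 functions are restored. Do not skip step 1, though. Support for the suppression is only qualitative, and its mechanism is unknown.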